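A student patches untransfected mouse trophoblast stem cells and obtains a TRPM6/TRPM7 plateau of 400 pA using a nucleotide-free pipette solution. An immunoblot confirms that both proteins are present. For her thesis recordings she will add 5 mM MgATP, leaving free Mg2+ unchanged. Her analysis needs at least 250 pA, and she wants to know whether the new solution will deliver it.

1. Most people would first assume that she keeps 400 pA, since overexpressed heteromers reportedly resist MgATP. Why does this fail?

Native TRPM6 protects only about twofold, moving the IC50 from 1.5 to 3.2 mM.

2. What amplitude should she predict?

The native curve gives 400 / (1 + (5/3.2)^1.8), or about 120 pA. Only some 30% remains, which misses her requirement.

3. What should she change?

She should try 2 mM, which predicts 280 pA, and verify this fitted estimate by alternating recordings with and without MgATP.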